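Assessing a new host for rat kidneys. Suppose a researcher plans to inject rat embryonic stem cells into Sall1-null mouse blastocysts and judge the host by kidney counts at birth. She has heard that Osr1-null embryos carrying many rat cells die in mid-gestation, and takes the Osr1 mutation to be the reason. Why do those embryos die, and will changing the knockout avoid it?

In the Osr1 system, kidneys require above roughly 30–40% rat cells in the tail, and strong chimeras do not survive past E14.5. Heart defects accompanying high rat contribution are the leading suspect, though a role for the mutation remains plausible. Switching to Sall1 therefore guarantees nothing, and scoring births could hide every rescue. She should dissect a few litters at E13.5 and one or two near E15.5, record viability, and plot kidney number against tail chimerism by genotype. Unless rescued nulls survive longer, she should judge this host at E13.5.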